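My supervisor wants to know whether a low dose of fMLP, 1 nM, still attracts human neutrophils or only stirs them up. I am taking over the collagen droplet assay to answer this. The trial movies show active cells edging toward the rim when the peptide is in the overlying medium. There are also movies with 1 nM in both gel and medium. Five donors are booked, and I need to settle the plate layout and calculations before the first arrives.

At this dose I expect a small directional signal, so my choice of reference matters most. My first thought is to subtract the droplets with fMLP on both sides. But collagen might adsorb some peptide, leaving a shallow outward gradient even there. If those cells drifted at 0.5 µm/min and my real response were 1 µm/min, I would throw away half of it.

That drift has little evidence behind it, and adsorption has not been tested against consumption or edge effects. I will measure it rather than assume a correction.

1. I will give every donor four kinds of droplet, with fMLP outside only, inside only, on both sides and on neither.
2. I will choose one window from the trial movies, remembering that outward movement can peak around five minutes and fade after ten. All movies get the same frame interval and embedded stationary beads, since very short intervals turn jitter into speed and long ones hide turns.
3. I will calculate v as mean change in distance from the center per unit time, s as mean step length per unit time, and the index as v/s.
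4. After checking that v(neither) is about zero, I will take v(outside) − v(neither) as chemotaxis, with a confidence interval across donors.
5. I will take s(both) − s(neither) as chemokinesis and show v(both) on its own. If it is positive, subtracting it is conservative, and a null difference cannot establish that this dose fails to attract.
6. I will look for negative v(inside) as evidence that direction follows fMLP. Exposure histories differ, so I do not expect a mirror image.
7. Because resting cells move too little to reveal motility artifacts, I will randomly rotate stimulated tracks about their origins, away from the rim. Real v should exceed the resulting null distribution.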